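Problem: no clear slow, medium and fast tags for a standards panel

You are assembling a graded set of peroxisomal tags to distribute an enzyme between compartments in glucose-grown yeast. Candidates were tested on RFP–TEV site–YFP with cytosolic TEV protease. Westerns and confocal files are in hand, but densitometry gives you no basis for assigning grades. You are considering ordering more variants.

The cleavage site remains available after import, and folded cargo can probably carry TEV inside. Bands may consequently look identical for tags that differ tenfold. Co-import is only inferred, so see whether imaging separates your existing candidates before ordering more.

Within YFP-marked peroxisomes, measure mean RFP and divide by the cytosolic mean, subtracting background from both. Convert this ratio, B, into the fraction imported: f = Bv/(Bv + 1 − v), where peroxisomes occupy v ≈ 0.0085 of the cell. Assign grades from f at a single protease level, with the highest being fastest.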